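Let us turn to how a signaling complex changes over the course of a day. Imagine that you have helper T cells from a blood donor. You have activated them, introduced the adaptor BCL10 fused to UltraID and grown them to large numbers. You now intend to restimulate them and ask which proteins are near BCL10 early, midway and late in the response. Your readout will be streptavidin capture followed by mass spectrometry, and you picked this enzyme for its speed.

You might picture a series of ten-minute snapshots at 50 µM biotin. In these cells, every snapshot could be empty. Expect to need around 500 µM, with about 2 hours for each time window, or 16 hours for an overall inventory. One idea is that dividing T cells claim much of the biotin for their own carboxylases. That remains a hypothesis, and the shortest workable time is unknown.

So how do you proceed? Prove the construct in a cell line using the quick pulse. Transduce about a fifth of your T cells, to keep expression modest, then sort them and verify the fusion. Leave them in ordinary medium with its biotin, since starving them could disturb the very response you are studying.

Now calibrate. At 37°C, try both 50 and 500 µM for both 2 and 16 hours, with the high overnight dose as your reference. Work from an aqueous solution, because a 50 mM DMSO stock leaves 1% solvent in the culture. Bring along untransduced cells and an inert fusion of comparable size, such as GFP, at the same stage of activation, and run everything with and without the supplement. Wash carefully before lysing, or free biotin will compete for your beads.

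On the blot, find the gentlest treatment that gives clear biotin-dependent bands distinct from those of GFP. Confirm that it does not alter survival, CD69 or cytokines.

If 2 hours passes, give each window its own culture. You might label one from hour zero to two, another from two to four, and so on, harvesting each as its window closes. Measure total lysates, because activation changes how much of each protein exists. Look for familiar partners such as MALT1, and repeat the experiment.

Could APEX get you faster snapshots? That is risky, as its peroxide step reportedly kills primary T cells.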